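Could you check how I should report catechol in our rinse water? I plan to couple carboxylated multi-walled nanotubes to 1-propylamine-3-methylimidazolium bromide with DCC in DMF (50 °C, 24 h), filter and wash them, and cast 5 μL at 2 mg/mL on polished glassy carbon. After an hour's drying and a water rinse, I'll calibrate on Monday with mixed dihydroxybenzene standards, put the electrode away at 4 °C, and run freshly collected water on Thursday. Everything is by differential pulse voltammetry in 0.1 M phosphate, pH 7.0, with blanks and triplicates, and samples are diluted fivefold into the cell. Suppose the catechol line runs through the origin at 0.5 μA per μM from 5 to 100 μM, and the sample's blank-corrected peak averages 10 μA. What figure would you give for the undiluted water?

We can start with the arithmetic and then see what it depends on. A 10 μA peak divided by 0.5 μA per μM gives 20 μM in the cell, comfortably inside the calibrated range. We then multiply by five to undo the dilution.

That assumes Monday's slope still applies on Thursday, so could the coating deteriorate in between? We have chemically robust nanotubes, with the imidazolium attached through an amide bond, so it cannot simply leach away like a physically mixed ionic liquid. Loose material has been rinsed off before calibration, and three days at 4 °C gives the film little reason to change. As a rough estimate, we might see a few percent of drift. A 5% loss of sensitivity would mean a true value of 105 μM when we calculate 100, and we would need to lose a fifth of the response for it to be 125. That much is unlikely for an undamaged film. One standard on Thursday would confirm the slope cheaply.

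We might also wonder whether hydroquinone, if present, adds to the catechol peak. The two overlap on bare glassy carbon, but this kind of coating typically separates them by roughly 100 mV, and our mixed standards show where each falls. It would take a large excess of hydroquinone to matter, which nothing here suggests and which would be obvious in the voltammogram.

So we report about 100 μM catechol in the undiluted rinse water, or about 11 mg/L using a molar mass of 110.1 g/mol. We scale the triplicates' concentration spread by the same factor of five, and note that the result came from differential pulse voltammetry with external calibration.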